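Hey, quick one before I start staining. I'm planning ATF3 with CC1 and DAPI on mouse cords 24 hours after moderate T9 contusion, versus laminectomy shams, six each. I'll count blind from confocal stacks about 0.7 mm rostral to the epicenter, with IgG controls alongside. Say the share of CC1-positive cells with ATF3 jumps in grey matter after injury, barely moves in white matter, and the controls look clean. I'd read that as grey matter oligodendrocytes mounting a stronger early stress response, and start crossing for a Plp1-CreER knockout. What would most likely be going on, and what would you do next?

The claim concerns oligodendrocytes, whereas the count records ATF3 nuclei inside CC1-positive cell bodies. Blinding limits scoring bias, confocal stacks reduce false overlap between neighbouring cells, and shams cover the surgery. Clean IgG controls argue against nonspecific antibody sticking in damaged tissue. None of these establishes that CC1 still identifies the same cell type after contusion.

That matters because CC1 recognises Quaking 7, an RNA-binding protein that is abundant in mature oligodendrocytes but is not a fixed lineage label. If injury raises the antigen in another population, those cells will stain through real antibody binding while both shams and IgG controls remain reassuring.

The anatomy suggests which population to suspect. ATF3 is strongly induced in injured neurons within a day, and their cell bodies lie in grey matter. White matter this close to the epicenter contains many oligodendrocytes exposed to injury, yet it barely responds. Greater haemorrhage in grey matter could produce a true regional difference among oligodendrocytes, and reactive astrocytes can also label with CC1. However, both glial types occupy both regions, so neurons explain the sharp contrast more economically.

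The most likely reading is therefore that injured, ATF3-positive neurons have acquired CC1 staining. This is an inference held with moderate confidence, but if it is right, a Plp1-CreER knockout would miss the cells producing the signal.

Hold the cross and stain spare sections from the same cords for ATF3, CC1, SOX10 and NeuN. Require nuclear SOX10 to call a cell an oligodendrocyte, since injured neurons can lose NeuN and its absence proves little. Start breeding only if the grey matter increase persists among cells positive for both SOX10 and CC1.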